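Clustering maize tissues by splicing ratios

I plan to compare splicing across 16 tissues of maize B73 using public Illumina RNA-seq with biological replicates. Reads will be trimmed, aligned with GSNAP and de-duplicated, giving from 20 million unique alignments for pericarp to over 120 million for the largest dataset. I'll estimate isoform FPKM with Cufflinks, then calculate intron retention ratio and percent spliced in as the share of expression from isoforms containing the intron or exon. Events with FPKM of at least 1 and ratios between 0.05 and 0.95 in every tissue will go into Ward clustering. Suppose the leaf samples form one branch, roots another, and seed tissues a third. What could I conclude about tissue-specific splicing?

Let's start with what differs between these tissues besides splicing. Depth varies at least sixfold, but each ratio compares isoforms within one library, so library size cancels to first order. What remains is mainly precision. At 20 million fragments, a 2 kb transcript at 1 FPKM gets roughly 40, so the weakest events will be noisy, while those at 10 FPKM get about 400. Requiring expression and intermediate ratios in every tissue removes most cases where a shallow library simply misses an isoform. That noise might misplace pericarp, but it is unlikely to build three coherent organ branches.

De-duplication is where the cancellation can fail. At heavily covered genes it discards real reads from the major isoform first, inflating the minor one. This is small for most genes with paired reads, and larger with deep single-end data. To create our tree, though, it would have to dominate the shared events and follow organ boundaries. We can check by dropping the most highly expressed genes and downsampling before de-duplication.

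Then we have the origins of the public libraries. Poly(A) selection and ribosomal depletion capture different amounts of unspliced RNA, which would not cancel from an intron retention ratio. That would matter if each organ group came from its own protocol, but nothing given indicates this. The metadata, and a tree built from exon inclusion alone, would readily expose it.

So we can reasonably conclude that related B73 tissues share splicing profiles, and that leaf, root and seed differ quantitatively in isoform proportions among commonly expressed genes. Unequal depth is an unlikely explanation. Our filter excludes on-off events and tissue-restricted genes, so the tree says nothing about those, and steady-state ratios reflect isoform stability as well as splice choice. To name particular events as tissue-regulated, we would test them across the replicates.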